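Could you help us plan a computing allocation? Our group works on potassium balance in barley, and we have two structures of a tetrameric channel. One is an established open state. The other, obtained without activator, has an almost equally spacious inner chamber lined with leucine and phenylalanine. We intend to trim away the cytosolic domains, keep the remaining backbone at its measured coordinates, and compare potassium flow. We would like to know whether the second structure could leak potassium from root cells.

Please budget for production runs in which the protein moves freely. An oily chamber can stop ions by shedding water, but its helices may first need to close in slightly. Keeping the measured coordinates would suppress that movement and could manufacture the very leak you are looking for.

Start by preparing the two pores identically. Minimize them and allow about 50 ns for hydration, restraining the backbone at 1000 kJ/mol/nm².

Next comes the part that matters most. Lift all protein position restraints and allow at least 200 ns at zero voltage. Plot chamber waters, Cα distances across opposite inner helices, the directions of lining side chains and hydrogen bonds at the hinges. Keep going until all are level.

For each pore, then launch five to ten unrestrained runs of around 1 µs in 1 M KCl. Divide 300 mV by the box height to set the field. Multiply net crossings by the elementary charge and divide by elapsed time to obtain current.

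Trust a contraction only if it is limited, appears repeatedly, leaves all four subunits assembled and does not occur in the open reference. Watch the subunit interfaces, because incoming lipids can dry or crush the chamber. Should they enter, put dummy atoms inside that weakly repel lipid tail carbons alone, and validate water content and current against unmodified runs where lipids stayed outside. Disclose the entry, as its biological meaning is unknown.

Reserve time to confirm similar hydration at 150 mV and 0.15 M salt. Any spare time can go to runs with restrained inner helices, which show how much release matters.

If water and current both end up far below the reference, report the relaxed pore as non-conducting, even with some water remaining. Describe the deposited conformation separately. Experience comes mainly from BK-type pores, so your control is essential, and neither physiological closure nor gating elsewhere is settled by this test.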